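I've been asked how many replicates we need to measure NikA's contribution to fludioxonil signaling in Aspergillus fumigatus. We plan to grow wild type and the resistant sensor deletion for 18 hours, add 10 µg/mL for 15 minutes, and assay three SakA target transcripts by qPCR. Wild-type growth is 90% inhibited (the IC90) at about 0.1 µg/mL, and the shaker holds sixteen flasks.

Before counting flasks, I notice that we remove one input and measure an output that carries no record of its origin. If anything else can drive that output, the missing input will seem minor. I've read of this with a fragment of the protein Alix, which holds its partner at two sites: a mutation breaks one contact, yet the binding test stays positive through the other.

Our equivalent of the surviving contact is an unidentified route that fludioxonil engages at about 100 times the IC90, exactly our dose. The deletion should show weaker but real induction. More replicates would just make me more confident in an underestimate of NikA's role.

Resistance to growth inhibition doesn't guarantee silent signaling, so the dose has to be settled first. I'll run both strains with vehicle and 0.1, 1 and 10 µg/mL, which takes eight flasks per repeat. I'll measure SakA phosphorylation as well as transcripts, comparing each strain with its own vehicle and with untreated wild type. I expect a flat mutant at the two lower doses. Then I'll calculate replicates from the difference and scatter at the lowest dose that clearly activates wild type.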